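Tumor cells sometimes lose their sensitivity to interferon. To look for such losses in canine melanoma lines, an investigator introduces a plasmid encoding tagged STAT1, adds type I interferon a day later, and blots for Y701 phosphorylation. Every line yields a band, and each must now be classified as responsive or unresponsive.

These bands cannot establish responsiveness, because overproduced STAT1 may be phosphorylated without interferon signaling. The effect is sparsely documented and occurs in only some systems, so check for it directly. Pair every treated sample with an untreated one, and include an IFNAR1 knockout without presuming that it will be negative. Preferably, measure endogenous STAT1 in untransfected cells. Otherwise, try reducing expression until the knockout shows little signal. Normalize phospho-Y701 to total STAT1, and call a line responsive only if its treated-to-untreated ratio clearly exceeds one while the knockout's remains near one.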